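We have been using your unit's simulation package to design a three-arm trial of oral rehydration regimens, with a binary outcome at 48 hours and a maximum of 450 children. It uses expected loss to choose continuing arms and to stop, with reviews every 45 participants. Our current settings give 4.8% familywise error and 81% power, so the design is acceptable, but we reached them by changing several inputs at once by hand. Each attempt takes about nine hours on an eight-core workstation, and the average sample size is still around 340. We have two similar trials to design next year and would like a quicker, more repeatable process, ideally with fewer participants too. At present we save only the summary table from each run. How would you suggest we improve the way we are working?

The biggest gain will come from saving every simulated trial, so that you can test settings without simulating again. At each review, record patients and responses per arm, expected losses and the decision, along with seeds, settings and package version. Run with early stopping off, and you can then replay stopping thresholds and final criteria in minutes. Changes to priors, losses or review timing that alter arm selection still need rerunning.

Next, profile a short run. Expected loss calculations probably dominate, so cache them for repeated counts where possible, and check that all eight cores are busy.

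Then script the search: minimise average sample size subject to error of at most 5% and power of at least 80%. First check that a single-stage trial of 450 meets both with error to spare. Add arm dropping, which can raise error even at a fixed total, probably by freezing lucky early estimates. Delay the first review in steps of 45 until error passes, check power, and only then replay stopping thresholds, taking the largest cost per child that meets both targets.

Only relative costs matter, so if you need a wider search, fix one and vary the others, especially the false positive penalty. Screen 20 to 30 settings with 1,000 to 2,000 trials each, using the same simulated patients, and fit a smooth surface to locate the best region. Confirm the finalist with at least 20,000 fresh trials across plausible control rates, since 4.8% is close to the limit.

For fewer participants, see where the long trials occur. If it is under the null, try stronger futility stopping first. Expect modest savings with so little spare power. Keep your current design as the benchmark and reuse the script next year.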